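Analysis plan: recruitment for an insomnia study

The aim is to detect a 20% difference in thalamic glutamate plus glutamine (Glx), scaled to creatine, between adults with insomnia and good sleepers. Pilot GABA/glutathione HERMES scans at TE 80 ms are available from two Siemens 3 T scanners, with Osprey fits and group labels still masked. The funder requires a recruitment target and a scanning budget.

The target depends chiefly on which spectrum supplies Glx, because sample size grows with the square of the between-subject coefficient of variation (CV = SD/mean). The sum spectrum appears economical because it retains all transients without subtraction. In adults, however, its CV usually exceeds that of the GABA difference spectrum, and its estimates can shift with linewidth.

1. We will budget for short-TE PRESS in the same voxel as the primary measure. Neither HERMES estimate dependably ranks participants as PRESS does, even after rescaling or tissue correction.

2. Pilot Glx will remain exploratory, with the difference spectrum prespecified and the sum used for sensitivity analysis. Estimates will never be pooled, and a lower CV will not be taken as proof of accuracy.

3. While masked, we will calculate each measure's CV and correlation with linewidth on each scanner. Published results are mixed, so the expected ordering needs local confirmation. We will also inspect frequency drift, which changes Glx co-editing in the difference spectrum.

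4. For 80% power at two-sided α = 0.05, each group needs about 16 × (CV/d)² participants, with d = 20%. Assuming round thalamic CVs of 25% for PRESS, 35% for the difference and 55% for the sum gives 25, 49 and 121 per group. We will provisionally budget for 25 usable PRESS datasets per group and revise this using the CV of our first PRESS scans.

5. Group comparisons will adjust for linewidth and scanner, and we will check whether spectral quality differs between groups.

6. With paired data, we will compare each HERMES estimate against PRESS using a consistency intraclass correlation and a Spearman correlation controlling for linewidth. We will regress paired percentage differences on pair means to look for proportional bias. Any substitution to save scanner time will require consistency above about 0.75.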